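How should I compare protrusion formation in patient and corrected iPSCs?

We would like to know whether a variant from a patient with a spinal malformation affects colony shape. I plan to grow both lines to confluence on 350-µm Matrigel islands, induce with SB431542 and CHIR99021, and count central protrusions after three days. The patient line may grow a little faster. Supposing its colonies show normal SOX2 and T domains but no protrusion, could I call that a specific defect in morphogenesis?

You could end up blaming the variant for a shape caused by your starting density. With aggregate-seeded H9 cells on islands of that size, confluence at induction mostly produces domes, and these usually still have a SOX2-positive core and T-positive margin. That is exactly the phenotype you propose to call a defect. For your lines, inducing below confluence is the best bet, but it needs checking in each.

Make one aggregate suspension per line and seed a range of amounts, aiming for approximately 50%, 70%, 90% and full coverage at induction. The H9 amount, about 250,000 cells per well in a 12-well plate, gives you a reference. Feed with mTeSR1 the morning after seeding, record the actual coverage, and induce all wells together that afternoon. Recording matters because equal seeding may leave a faster line more crowded.

For induction, swap to DMEM/F12 with 1% N2, 2% B27, 1% nonessential amino acids, 1% penicillin and 0.1% 2-mercaptoethanol supplement. Include 10 µM SB431542 and 3 µM CHIR99021, and give fresh medium each day for three days.

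Next, score confocal side views without reference to the markers. Tissue that lifts locally out of a flat base is a protrusion, whether bell-shaped or ring-shaped. If the whole colony swells, it is a dome. Assess SOX2 and T afterward as their own outcome.

For the main comparison, first try the highest coverage that reliably gives protrusions, and match it between lines. Matching matters for length too, since subconfluent colonies with more cells tend to protrude farther. A patient line that fails across the subconfluent range while its corrected partner succeeds would give you a much stronger case. Run the coverage series on both before attributing any missing protrusion to the variant.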